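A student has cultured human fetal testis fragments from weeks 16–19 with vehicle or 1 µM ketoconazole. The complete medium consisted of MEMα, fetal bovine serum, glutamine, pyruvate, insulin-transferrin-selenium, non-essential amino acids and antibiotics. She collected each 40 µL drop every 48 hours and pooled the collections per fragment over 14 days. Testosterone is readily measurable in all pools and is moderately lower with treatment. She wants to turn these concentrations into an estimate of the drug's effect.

A hasty estimate made by averaging all fragments together would confuse differences between fetuses with the effect of the drug. The right calculation follows from how each concentration arises.

1. Suppose a fragment releases an amount A of testosterone over the culture. Seven collections give a volume V of about 280 µL, so its pool has concentration A/V.
2. Let B be the typical untreated output for that fetus. Its vehicle pools then average B/V.
3. If ketoconazole leaves a fraction f of that output, a similarly sized treated fragment gives fB/V.
4. Ask whether the medium could have pushed f towards one. This can happen when hCG is supplied to all arms, plausibly because stimulation compensates for a partial enzyme block. In that case, hCG should be moved to an arm of its own. Her recipe includes neither hCG nor LH, so the concern does not apply and the ordinary comparison stands.
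5. Divide the treated concentration by the vehicle mean. B and V cancel, leaving f. Percentage suppression is therefore 100 × (1 − treated/mean vehicle value from the same fetus).
6. Average replicate fragments to reduce variation in Leydig cell content. Test treated against vehicle values with one pair per fetus, and report the mean suppression with its confidence interval.

She can take the result at face value, with no change of medium. A moderate fall is normal at this age, where roughly a third to a little under half is a reasonable expectation. Results vary among laboratories, so she should check that her own interval excludes zero before interpreting other outcomes. Finally, because A is a sum over two weeks, the estimate describes cumulative secretion and cannot reveal a brief, deeper drop.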